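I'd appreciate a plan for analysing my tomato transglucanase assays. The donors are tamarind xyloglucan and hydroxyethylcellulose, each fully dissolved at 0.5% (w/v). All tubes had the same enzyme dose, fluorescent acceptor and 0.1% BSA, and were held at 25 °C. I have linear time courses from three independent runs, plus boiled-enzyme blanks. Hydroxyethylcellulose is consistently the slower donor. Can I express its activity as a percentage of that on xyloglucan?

Yes, your existing data will do. Such percentages become doubtful when one donor is insoluble cellulose, such as paper or cotton. There, enzyme probably clings to fibres, so 0.1% BSA can leave one rate artificially low, and you would need a titration into the percent range and a retention check. Both of your donors are fully dissolved. With no fibres present, you can keep your buffer and analyse as usual.

1. Subtract the matching boiled-enzyme blank from each reading.

2. Fit product against time for each donor in each run, and take the slopes as rates.

3. Within each run, divide the hydroxyethylcellulose slope by the xyloglucan slope and multiply by 100.

4. Report the mean and standard deviation of the three percentages, together with the donor concentration, acceptor, temperature and BSA level.

You can conclude that the enzyme acts faster on xyloglucan under these conditions. Name hydroxyethylcellulose explicitly in the figure, since a rate on this derivative does not establish what happens to native cellulose in a wall.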